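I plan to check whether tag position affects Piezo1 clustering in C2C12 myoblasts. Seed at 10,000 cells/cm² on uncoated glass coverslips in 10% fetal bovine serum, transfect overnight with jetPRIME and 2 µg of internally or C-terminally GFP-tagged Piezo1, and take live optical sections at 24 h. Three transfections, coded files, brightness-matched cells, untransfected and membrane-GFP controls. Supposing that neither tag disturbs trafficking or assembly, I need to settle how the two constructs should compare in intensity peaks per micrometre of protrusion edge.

Peak density depends on how much channel reaches the edge, how it groups there, and how readily the groups are detected. If neither tag disturbs trafficking or assembly, the first two should match. Both constructs carry one GFP per subunit, so brightness matching should make detection comparable too.

Uncoated glass might seem a concern because matrix attachment influences Piezo1 localization. However, in 10% serum the glass rapidly adsorbs vitronectin and fibronectin, and myoblasts add their own matrix. Both constructs meet the same surface, which would have to abolish clusters or interact selectively with one tag to spoil the comparison. Neither is likely, although absolute density may differ on other substrates.

Membrane folds can also create peaks, and overexpression can merge them. The membrane-GFP control shows the contribution from folds, while choosing moderately bright, matched cells limits merging.

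The two constructs should therefore give about the same number of peaks per micrometre of protrusion edge, with a ratio near one and both more punctate than membrane-GFP. That result would indicate that tag position has no detectable effect on clustering under these culture and expression conditions.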